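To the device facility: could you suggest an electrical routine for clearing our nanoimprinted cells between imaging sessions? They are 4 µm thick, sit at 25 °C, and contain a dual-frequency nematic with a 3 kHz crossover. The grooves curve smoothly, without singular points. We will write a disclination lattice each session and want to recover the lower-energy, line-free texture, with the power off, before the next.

Lines permanently demanded by the grooves would be the usual concern, but your pattern has no singular points.

What matters more is that you want to leave a long-lived state and stay out of it unpowered. Forcing such a system into line can conceal its old structure without removing it, probably because the barrier between states is never crossed. Here the tempting force is a low-frequency field that stands the molecules upright. In flat, surface-patterned cells the grid can partly return after that treatment. I suspect yours would too, and you would mistake leftover lines for newly written ones.

Low frequency alone is therefore not a reset to trust. In those cells, driving near the crossover excites strong director fluctuations that break up the lines. Start at about 8 Vrms and sweep from 8 kHz down to 1 kHz at constant amplitude, over tens of seconds. Hold at 1 kHz until the cell is mostly upright and free of lines, then switch off. Since grooves may behave differently, inspect the relaxed cell over several cycles, including without polarizers. A successful reset should leave no patches of lattice.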